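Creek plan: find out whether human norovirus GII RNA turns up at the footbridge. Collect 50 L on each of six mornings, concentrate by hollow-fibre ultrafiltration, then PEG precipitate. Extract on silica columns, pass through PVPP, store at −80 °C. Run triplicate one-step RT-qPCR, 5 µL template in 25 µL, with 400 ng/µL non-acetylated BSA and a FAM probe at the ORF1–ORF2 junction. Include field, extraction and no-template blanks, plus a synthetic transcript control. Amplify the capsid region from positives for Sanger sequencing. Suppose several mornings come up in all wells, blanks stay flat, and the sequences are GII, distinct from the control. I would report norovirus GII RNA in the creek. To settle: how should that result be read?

The claim at stake is detection, so the useful question is whether anything besides creek-borne GII RNA could produce this combination of results.

Concentrating 50 L also concentrates humic substances, and the clean transcript control experiences neither that inhibition nor the losses during ultrafiltration and precipitation. This mismatch would matter when converting Cq values to copies per litre or interpreting a negative morning. Here it mainly pushes towards missed detections. PVPP and BSA reduce inhibition, and whatever remains cannot create a GII sequence.

Contamination is the more relevant threat. Flat field, extraction and no-template blanks argue against contaminated equipment or reagents, although blanks alone can miss sporadic carryover. Positives in every well on several mornings make sporadic events unlikely, and capsid sequences distinct from the control argue strongly against the transcript as the source. Nonspecific probe signal is similarly hard to sustain once a separate amplification yields norovirus sequence.

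Host origin deserves a thought because GII includes pig-associated genotypes as well as human ones. The proposed wording claims only GII RNA, and the capsid sequences already planned should show whether the genotype is one that circulates in people. Sanger sequencing may overlook minority strains in a mixture, but that does not undermine the dominant strain's identification. RNA can also persist in damaged particles, which would matter only if infectivity were being claimed.

None of these concerns overturns the proposed reading, so the work should go ahead as planned. The stated result would show, with high confidence, that norovirus GII RNA was present at the footbridge on the positive mornings. The risk of a false detection is small, and the finding leaves concentration, infectivity and the route into the creek open.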